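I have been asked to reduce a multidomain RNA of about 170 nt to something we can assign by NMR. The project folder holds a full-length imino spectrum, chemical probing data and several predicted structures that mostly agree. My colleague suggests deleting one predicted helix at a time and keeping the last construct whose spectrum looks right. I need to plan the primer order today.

Above all, I must keep making shorter fragments after one fails. A leftover strand can mispair, and a deeper cut can remove it. Agreement among models does not establish the ends, so I will order primers every 10 nt from both sides and combine them symmetrically, then asymmetrically. Each product gets checked against the parent for gained and lost imino peaks. Between neighbours that bracket a change, even two failures, I will move one end a nucleotide at a time. The winner is the shortest that keeps all core signals and adds none.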